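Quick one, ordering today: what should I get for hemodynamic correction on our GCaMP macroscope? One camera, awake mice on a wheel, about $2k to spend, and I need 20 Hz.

Get a 405 nm LED and alternate it with your blue one, running the camera at 40 fps for 20 Hz corrected. GCaMP is nearly calcium independent there, and your emission filter stays the same. These prices are approximate.

1. A mounted 405 nm LED with a collimator costs $500.
2. A triggerable driver and power supply cost $400. Your blue driver needs a trigger input too.
3. A 405 nm bandpass filter, 10 to 20 nm wide, costs $200.
4. A longpass dichroic near 435 nm and a mount, to combine the beams, cost $500.
5. A Teensy or Arduino and cables, to alternate the LEDs, cost $60.

Before ordering, check that your camera reaches 40 fps, binned or cropped if necessary, and that your main dichroic reflects 405 nm. Move the blue excitation filter upstream of the combiner, or it will block the violet.

Put the remainder toward GFP control mice. Violet samples blood differently from blue, so a false rise at running onset, especially through the skull, and a slow decline afterward may survive correction. Trust the correction once it flattens their running responses.

If your optics won't take violet, or artifacts persist during running, use a 530 nm LED aimed obliquely at the skull for reflectance, and check it the same way. It's cheaper and tracks blood volume well, though it picks up glare.

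Start with 10 to 15 ms pulses, fired only while all sensor rows are exposing. For each pixel, regress the blue ΔF/F on the smoothed violet and subtract the fit. Log both LED triggers so a dropped frame can't silently swap your channels.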